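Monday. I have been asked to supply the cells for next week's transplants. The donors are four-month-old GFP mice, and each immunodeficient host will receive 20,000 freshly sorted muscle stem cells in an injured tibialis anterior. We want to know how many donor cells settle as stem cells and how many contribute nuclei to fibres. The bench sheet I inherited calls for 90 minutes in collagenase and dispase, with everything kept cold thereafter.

The warm step worries me most. It switches on p38 and JNK well before the cells reach ice, so I would be injecting cells already nudged towards activation or death. I need both kinases blocked throughout and a 40-minute digest.

That morning I will add 10 µM SB202190 and 2.5 µM SP600125 to all my solutions, except the harvest and wash buffers, which get one-tenth as much.

I will mince in 2 mg/mL collagenase A, 3 mg/mL dispase II, 10 µg/mL DNase I, 0.4 mM CaCl₂ and 5 mM MgCl₂. After 20 minutes at 37 °C, the supernatant goes into ice-cold HBSS/BSA, and the pieces get another 20 minutes in fresh solution. Following filtration, red cell lysis and staining, I will collect live, lineage-negative, SCA1-negative cells carrying CD34 and α7-integrin.

Since the transplant evidence is limited, I want a vehicle-only comparison. Phospho-HSP27 and phospho-c-JUN should be weaker in treated cells at the end of digestion. Fos will still rise and PAX7 will still dip, so neither should alarm me.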